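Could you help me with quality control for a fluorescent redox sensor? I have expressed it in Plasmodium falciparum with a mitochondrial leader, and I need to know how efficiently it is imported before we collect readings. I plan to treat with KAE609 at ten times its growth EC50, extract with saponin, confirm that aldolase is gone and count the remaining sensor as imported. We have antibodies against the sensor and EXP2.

That could overestimate import. Neither growth inhibition nor aldolase loss shows that unimported sensor escapes, and some cytosolic protein can persist at 100 nM yet clear at 1 µM.

Treat synchronized trophozoites (30–34 h, normal-sodium medium) for two hours with vehicle, 100 nM or 1 µM. Extract with 0.05% saponin already shown to release aldolase only after drug treatment. Should aldolase persist, investigate staging and saponin first.

Divide sensor/EXP2 at 1 µM, which mitochondrial signal can withstand, by sensor/EXP2 in vehicle. If retention is still dropping, seek a plateau before quoting import efficiency.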